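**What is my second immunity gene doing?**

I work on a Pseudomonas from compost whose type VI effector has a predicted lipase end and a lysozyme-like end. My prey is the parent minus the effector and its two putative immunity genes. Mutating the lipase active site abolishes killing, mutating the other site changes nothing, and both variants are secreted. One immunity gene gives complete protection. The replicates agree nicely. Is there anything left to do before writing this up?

Yes, repeat the mapping in another species. All your killing assays assume that deleting immunity makes Pseudomonas vulnerable to both ends. If it tolerates the lysozyme-like activity for some other reason, you will reproducibly miss that domain and its immunity protein. Nobody knows how common this is, but you can test it.

Laboratory E. coli is a reasonable candidate. See whether expressing each domain harms it, remembering to send the cell-wall enzyme to the periplasm.

Don't use your wild type as the attacker, since its other effectors would kill E. coli whichever candidate you supplied. Delete all its antibacterial effectors, or inactivate them catalytically if deletion impairs secretion. You want Hcp secretion with no more killing than a secretion-deficient control.

Add back vector alone, the whole effector, or each single-toxin truncation with its secretion domain intact. Check export, then count survivors of both species carrying vector, either immunity gene, or both. If only your unexplained gene rescues E. coli from the lysozyme-like truncation, you have found its job.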